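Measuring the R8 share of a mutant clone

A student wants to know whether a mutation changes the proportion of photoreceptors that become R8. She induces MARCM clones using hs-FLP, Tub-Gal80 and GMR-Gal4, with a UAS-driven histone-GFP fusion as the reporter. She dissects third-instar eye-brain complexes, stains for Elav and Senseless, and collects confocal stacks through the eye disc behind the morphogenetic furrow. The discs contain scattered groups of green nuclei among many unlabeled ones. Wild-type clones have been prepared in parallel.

Larval MARCM with GMR-Gal4 needs a special precaution when axons are scored with membrane GFP. Bolwig's nerve is expected to be labeled despite Tub-Gal80, and it can pass for a clonal projection in the stalk or brain. Here, however, the reporter is bound to chromatin and the objects counted are nuclei in the disc. The nerve's cell bodies lie near the mouth hooks, outside the imaged field, so it contributes nothing to the count. Ordinary clone scoring is appropriate.

1. Confirm that labeling is mosaic. Green groups surrounded by unlabeled photoreceptors, as seen here, are the expected pattern. Unshocked larvae of the same genotype show how often clones arise without induction.
2. Choose a band of ommatidial rows far enough behind the furrow for photoreceptor recruitment to be complete and GFP to be clear. Use the same band throughout, because R8 differentiates first and is overrepresented in younger rows.
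3. Check that each stack covers the full depth of the epithelium, since nuclei of different cell types lie at different heights.
4. Conceal the genotypes, then mark every nucleus in the band that contains both GFP and Elav. Follow each through adjacent sections so that it is counted once.
5. Record which of these nuclei also contain Senseless. These are the clonal R8 cells.
6. For each disc, divide the number of nuclei positive for all three markers by the number positive for GFP and Elav.
7. Compare mutant and wild-type fractions, treating each larva as an independent replicate. A complete ommatidium has one R8 among eight photoreceptors, but the control clones supply the proper baseline.

No subtraction is needed. Removing one count per sample to allow for the nerve would discard a real clonal cell and bias the result.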